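A materials chemist would naturally assume that nitrogen, being unreactive, merely presses on a sample. Yet a flexible porous crystal compressed in it can emerge with its structural transition displaced and much weakened. Some has converted to a dense form, and some is probably locked by trapped gas.

A microbiologist places similar trust in phosphate buffer. At high concentration in mildly acidic broth, it can turn an organic acid from a mild stimulant of growth into an inhibitor, possibly through ionic strength. Each substance is chosen for one property and brings others with it.

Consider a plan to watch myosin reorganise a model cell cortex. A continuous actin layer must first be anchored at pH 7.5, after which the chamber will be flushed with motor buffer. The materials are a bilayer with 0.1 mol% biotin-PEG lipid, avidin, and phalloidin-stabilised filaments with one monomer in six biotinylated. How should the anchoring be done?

Anchoring requires a supporting medium too, and the incidental properties of its main ingredient grow with concentration. KCl, like the nitrogen and phosphate, might be chosen for one purpose, in this case preventing nonspecific adhesion. But it probably also cancels the electrostatic attraction that draws actin onto avidin. At 1 M, very little attaches, and the motors might be blamed for failing to contract a network that was never there.

Biotin's affinity does not make capture independent of salt. The right level is an empirical property of each linker: 50 mM KCl for avidin, 0.5–1 M for acidic native streptavidin, and either for neutravidin. Here, load 10–100 nM actin at 50 mM in ten-minute rounds until density stops rising, rinse at that salt, and confirm retention in motor buffer. Establish specificity with a separate, biotin-blocked surface. If that also holds many filaments, rebuild the cortex on neutravidin.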